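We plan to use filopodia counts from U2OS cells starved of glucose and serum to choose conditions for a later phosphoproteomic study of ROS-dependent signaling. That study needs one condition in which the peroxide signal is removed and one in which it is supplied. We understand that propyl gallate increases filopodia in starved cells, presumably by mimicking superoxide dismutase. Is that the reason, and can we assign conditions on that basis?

Propyl gallate at 20 µM does raise filopodia number above starvation alone, without lengthening the filopodia. The reason is unsettled. Dismutase-like conversion of extracellular superoxide to H₂O₂ is one candidate, but the compound could also produce H₂O₂ by oxidizing in the medium, or sensitize starved cells. Catalase eliminates the increase, yet this cannot decide among them, because it suppresses the underlying starvation response too.

We will therefore assign propyl gallate to neither role. Treating it as the ROS-depleted condition would make a peroxide-dependent response appear independent of ROS, while treating it as a peroxide source would assume the mechanism. Manipulating H₂O₂ directly is valid under all three explanations.

First, we will collect images from LifeAct-labeled cells washed twice in PBS and held for two hours in glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA. Untreated fed cells will supply the reference values.

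Second, the primary contrast will be filopodia per cell after starvation with versus without 60 µg/mL catalase. We expect a strong reduction with the enzyme. Length will be analyzed as its own outcome, because it need not follow number.

Third, we will compare active with heat-inactivated catalase to account for the added protein. A glucose add-back group will show which changes follow from losing glucose and which from losing serum.

Fourth, we will compare untreated fed cells with fed cells exposed to 0.2 mM H₂O₂ for two hours, a treatment that reproduces the filopodia response.

Finally, we will carry these conditions into phosphoproteomics. Starvation plus catalase will be the signal-removed condition, and fed cells plus H₂O₂ will be the signal-supplied condition, each with its matching controls. We will prioritize sites whose change during starvation is reduced by catalase and reproduced by peroxide.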